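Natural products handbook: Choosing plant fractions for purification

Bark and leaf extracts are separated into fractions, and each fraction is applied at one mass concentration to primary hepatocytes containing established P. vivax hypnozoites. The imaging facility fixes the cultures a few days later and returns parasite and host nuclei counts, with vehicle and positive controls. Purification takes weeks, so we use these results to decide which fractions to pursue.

1. Read the nuclei counts first. Injured parasites remain visible until cleared, and poisoned hepatocytes often seem unable to clear them. An active fraction can thus give a normal parasite count when overdosed.
2. Hold every fraction causing roughly 20% or greater nuclei loss, including those with no parasite reduction. Reassay it at one tenth and one hundredth strength, because dilution may restore clearance. Most will still be nonselective.
3. Advance nontoxic fractions above about 75% inhibition, calculated as 100 × (vehicle − test)/(vehicle − positive control). These counts are interpretable because the host is intact.
4. Run duplicate threefold series on candidates from both groups. Plot all points, but fit without those showing both toxicity and rebound, which can understate the maximum effect.
5. Purify only fractions that reproducibly inhibit without nuclei loss, since even mild host damage can lower counts nonspecifically.
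6. Compare each rebound with the nuclei curve, because the evidence comes from individual compounds on one platform and may not extend to mixtures. If the host is healthy, check for precipitate, dispensing faults and segmentation errors.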